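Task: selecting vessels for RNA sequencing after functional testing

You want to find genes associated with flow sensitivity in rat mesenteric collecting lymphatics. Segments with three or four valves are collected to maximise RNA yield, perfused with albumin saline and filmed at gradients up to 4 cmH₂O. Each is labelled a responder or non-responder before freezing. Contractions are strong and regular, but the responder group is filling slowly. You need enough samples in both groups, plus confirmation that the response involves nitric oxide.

Likely cause: Healthy segments of this length seldom respond under these conditions, so the labels may reflect the preparation more than the biology. Flow follows Q = ΔP/(pipette resistance + vessel resistance). Wall shear is 32μQ/(πD³), where μ is viscosity and D is internal diameter. Long vessels and narrow tips reduce shear, probably below what is needed to release much nitric oxide. Collecting more of the same will not make the labels meaningful.

Remedy:

1. Classify two-valve segments instead. Most respond unaided, typically losing about half their contraction frequency.
2. If long pieces are indispensable, add 1 mM L-arginine to the 0.5% albumin saline throughout the tubing, pipettes and lumen. Most will then show reduced frequency and amplitude. Record these as enhanced responses and analyse them separately.
3. Mount on pipettes of matched resistance with outer tip diameters near 100 µm. Allow 45–60 minutes at 37°C and 3 cmH₂O, and record under albumin-free superfusion.
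4. Hold inlet/outlet pressures at 3/3, 4/2 and 5/1 cmH₂O for two minutes each. Restore 3/3 for up to ten minutes, and exclude vessels recovering less than 75% of baseline amplitude.
5. Reserve other two-valve vessels, never given arginine, for the nitric oxide test. Compare flow responses before and after 20–30 minutes of bath L-NAME at 100 µM. Arginine often outcompetes this dose, while 1 mM L-NAME progressively depresses contractions by itself.

If responses are still absent: Give a spare vessel 1–10 µM acetylcholine without L-NAME, looking for a frequency drop of around 30%. Then impose flow on a short segment. Success with both points to inadequate shear rather than injury.

Limits: Support for this approach is modest, and the shear explanation is an inference. Pilot it before committing samples, since wider tips or steeper gradients might make arginine unnecessary. Do not assume it applies to thoracic duct or mouse vessels.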